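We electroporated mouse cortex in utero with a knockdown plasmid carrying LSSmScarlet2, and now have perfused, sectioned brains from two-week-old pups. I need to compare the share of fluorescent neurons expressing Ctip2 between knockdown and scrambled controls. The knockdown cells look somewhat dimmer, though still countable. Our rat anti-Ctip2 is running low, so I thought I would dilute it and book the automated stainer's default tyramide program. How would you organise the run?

Ask for the stainer's full reagent list first, because default tyramide programs generally include a hydrogen peroxide block. Your slides must skip it. Even the mild version, 0.3% for a quarter of an hour at room temperature, can leave LSSmScarlet2 with no fluorescence, however robust the protein is in other respects. Partial quenching would also hurt, as your dimmer knockdown cells would drop out first and could create a false group difference.

I would proceed like this.

1. Buy more primary and try a far-red anti-rat secondary, which avoids peroxide entirely. Begin with three PBS washes of 5 minutes each and an hour in 5% normal serum containing 0.3% Triton X-100. Follow with primary, washes and secondary.
2. If you still need amplification, have the operator make a program without the block. Run one slide with tyramide but with the HRP conjugate withheld. If its cortex is clean, endogenous peroxidase needs no treatment. Your perfusion should already have removed much of the blood.
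3. Set a short development time and test that step too. The reaction buffer supplies roughly 0.0015–0.003% peroxide, and there is too little evidence to call that harmless.
4. If the control forces you to block, give up scoring native fluorescence on the finished slides. Either scan the reporter in advance and register the scans, or add a non-rat antibody validated against LSSmScarlet2.
5. Rehearse on spare sections from both groups, with a buffer-only section alongside. Capture the same neurons before and after the entire procedure without altering acquisition settings. Subtract background from both readings, then calculate retention as after divided by before.
6. Count detectable neurons in both sets of images, paying most attention to the faintest knockdown cells. Process the remaining slides only when those cells are all still accounted for.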